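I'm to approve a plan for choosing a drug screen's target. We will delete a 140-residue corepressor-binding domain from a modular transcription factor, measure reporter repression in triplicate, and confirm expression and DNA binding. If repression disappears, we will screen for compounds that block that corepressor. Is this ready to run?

I notice that one big cut is being asked to supply an address. Taking out so much can disable what remains next door, or send the whole molecule to the wrong place. If repression resides beside our domain, the mutant could be abundant, bind DNA and fail in all three wells, and we would screen against the wrong interaction.

So, not yet. A large deletion can abolish an intact neighbour's activity. I'll ask for gapless deletions of 10 to 25 residues across the domain and both flanks, plus nested truncations from both ends. If only a flanking deletion stops repression, and a fragment with that flank represses without the domain, the activity belongs to the flank. Any required segment gets same-length scrambled replacements, tested for each activity separately; survival would mean it probably supplies spacing. Only then will I compare partners' binding sites with the map.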